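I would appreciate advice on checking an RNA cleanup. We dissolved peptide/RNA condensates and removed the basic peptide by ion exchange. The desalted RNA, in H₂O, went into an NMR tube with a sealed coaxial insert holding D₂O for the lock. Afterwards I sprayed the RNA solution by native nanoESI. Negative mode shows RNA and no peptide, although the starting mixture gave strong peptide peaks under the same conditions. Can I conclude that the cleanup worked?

Your reading is reasonable, and it needs only the usual detection-limit checks. A missing peptide can be misleading when the sprayed liquid contains D₂O, which can suppress peptide negative ions while leaving RNA visible. Your D₂O stayed inside a sealed insert and never touched the sample. There is therefore no reason to run a solvent series, and you can proceed as for any purification.

1. Decide how much residual peptide your next experiment can tolerate. This sets the concentration that the measurement must be able to detect.
2. Spray a water blank from a fresh emitter, followed by the purified RNA. Use the emitter size and settings that revealed peptide in the starting mixture.
3. Confirm the RNA mass from its charge series. For a deprotonated ion with charge magnitude z, the neutral mass is z × (m/z + 1.0073).
4. Inspect the positions where the peptide appeared before cleanup. Also search for the combined mass of RNA and peptide, since leftover peptide may remain bound.
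5. Record a positive-ion spectrum, which is usually a sensitive way to find a basic peptide.
6. Spike a portion of the purified RNA with peptide at your tolerance limit, and measure it in the same way. This is the most important check, because it tests sensitivity in the actual sample. Repeat the spiked and unspiked measurements with fresh emitters.

If the spike is consistently visible and the unspiked sample shows neither free nor bound peptide, report that residual peptide is below the spiked concentration and use the RNA. If the spike is invisible, use a more sensitive assay, such as LC-MS with peptide standards. If peptide appears in the unspiked material, quantify it or repeat the cleanup. Avoid quoting percentage purity from relative peak heights, since peptide and RNA ionise with different efficiencies.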